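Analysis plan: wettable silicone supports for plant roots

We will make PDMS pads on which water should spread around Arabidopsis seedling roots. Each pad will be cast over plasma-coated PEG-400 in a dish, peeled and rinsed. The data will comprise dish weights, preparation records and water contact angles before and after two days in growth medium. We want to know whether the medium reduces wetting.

The comparison requires pads that wet well at the outset. Briefly drained PEG-400 more than about 50 μm deep develops an incomplete skin and yields water-repellent silicone. Merely decanting the dishes could therefore leave us with no wetting to lose.

All dishes will drain under vacuum for 60 minutes, facing downward at about 35°. We will calculate depth as retained mass divided by floor area and by 1.123 g/cm³, extending the drain wherever it exceeds 30 μm. Dishes will then receive argon plasma, about 200 nm of ethylene plasma polymer and a second argon treatment. Only closed, matte skins will proceed to casting.

Both depth and vacuum time will be recorded, since it is unresolved whether the benefit comes from floor support or from loss of gas or water.

This preparation gives fresh angles of about 20° or less, but their persistence in plant medium needs checking here. We will compare each soaked pad's change with that of unsoaked pads of equal age. Pads that repel water at baseline will be reported as fabrication failures and remade.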